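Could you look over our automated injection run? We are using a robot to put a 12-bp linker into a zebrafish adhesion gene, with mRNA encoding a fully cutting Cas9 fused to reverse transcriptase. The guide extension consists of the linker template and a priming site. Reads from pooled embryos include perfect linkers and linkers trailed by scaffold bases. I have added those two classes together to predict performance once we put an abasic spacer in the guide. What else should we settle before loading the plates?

That quick sum is likely to overstate your perfect linkers. The spacer should reduce scaffold copying, but in embryos the affected alleles do not detectably become exact, despite the benefit in human cultures. Forecast from your current perfect reads alone. Robotic delivery still leaves the linker's far junction to imprecise end joining.

First, make the change that counts most by giving the guide a homology arm. It probably anneals across the break to define that junction, and you can reasonably hope for a severalfold improvement. Follow the scaffold with the reverse complement of roughly 13 bases immediately downstream of the cut on the PAM-containing strand. Add the linker's reverse complement, then the reverse complement of the 10–13 bases immediately upstream. Resist lengthening the extension, since that can cost you insertions.

Second, order synthetic guides with protected ends. Try ribonucleoprotein for this linker. Your mRNA is better suited to three-base additions, where it performs comparably and causes fewer indels. Inject one-cell embryos and hold them at 32°C.

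Third, run a small batch and sequence about ten embryos per design without pooling. Tally exact insertions, imprecise insertions, reads with only indels, and unedited reads.

Fourth, divide the exact count by all reads for yield, and by edited reads for precision. Let yield decide the guide and the number of plates. A spacer can make precision look much better merely by removing bad edits from the denominator.

Finally, cross the adults and sequence their offspring to measure transmission.

Only a handful of targets underlie this advice, so include the spacer guide in your small batch if you want to look for a benefit, bearing in mind that a modest one could be missed. Should indels prove your main concern, use the nickase PE2 and expect less insertion. An armless guide may still be practical for much longer inserts, at low efficiency.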